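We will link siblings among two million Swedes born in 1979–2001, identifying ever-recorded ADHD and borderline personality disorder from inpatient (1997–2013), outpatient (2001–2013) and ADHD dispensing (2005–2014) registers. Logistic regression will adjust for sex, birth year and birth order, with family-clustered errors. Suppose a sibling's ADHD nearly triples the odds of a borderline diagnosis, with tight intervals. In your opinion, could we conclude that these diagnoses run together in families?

Yes, you could conclude that ADHD and borderline personality disorder diagnoses run together in families. A near tripling of the odds is substantial, the cohort is population-wide, and the clustered errors allow for related observations.

The register windows will certainly miss some diagnoses. Someone born in 1979 was already 18 when the records began, and someone born in 2001 was only 12 when the patient records ended, too young for most borderline diagnoses. To create the association, however, these gaps would have to make one sibling's ADHD and the other's borderline diagnosis more likely to be recorded together. Coverage depends on birth year, which you adjust for. Siblings also tend to be close in age, so older families mainly lose childhood ADHD diagnoses while younger families mainly lose adult borderline diagnoses. That pattern would tend to weaken the association, and is no plausible source of a threefold excess.

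The result would support familial co-aggregation of the two diagnoses, which may reflect shared genes, shared environment or both.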